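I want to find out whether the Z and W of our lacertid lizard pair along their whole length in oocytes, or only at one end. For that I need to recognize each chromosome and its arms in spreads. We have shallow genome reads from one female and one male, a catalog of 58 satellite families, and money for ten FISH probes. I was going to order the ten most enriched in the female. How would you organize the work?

Change that order first. Autosomal copies hide W enrichment, and equal amounts can occupy different arms of Z and W. Even your highest ratio, with megabases of excess, could be an autosomal polymorphism.

Choose five highly or moderately abundant tandem families regardless of bias. Give up to five places to families with normalized female/male ratios of at least 2, below 0.75, or with no male reads. Take abundant ones first, but keep rare female-biased ones, which may be W-exclusive. Map them in several lizards per sex, then score pairing with consistent arm markers.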